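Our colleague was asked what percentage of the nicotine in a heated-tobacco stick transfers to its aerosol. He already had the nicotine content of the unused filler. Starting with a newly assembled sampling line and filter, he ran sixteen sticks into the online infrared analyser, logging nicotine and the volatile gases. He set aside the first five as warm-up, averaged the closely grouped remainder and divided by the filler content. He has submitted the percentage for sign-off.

Recalculate the transfer from the earliest sticks, including the very first. With heated tobacco, material deposited in the line and filter can become a growing sink for nicotine. Later readings may agree closely while all being low, and the transfer percentage would then be low by the same proportion.

His existing traces allow a check. Plot each stick's yield in run order, together with the time by which its nicotine peak trails acetaldehyde. Obtain the yields by integrating background-corrected mass concentration through the tail and multiplying by total diluted flow at the same temperature and pressure. Retain only the opening sequence before the peaks separate or the yield declines. Every usable stick may be among the five he rejected.

Next, he should repeat that short sequence several times, with washed lines and a new filter each time. Transfer is 100 × mean retained yield ÷ nicotine per unused stick, and it should be reported with its spread across runs and the cutoff. Before sign-off, compare the yield with direct pad collection, since even a fresh filter can remove nicotine carried in droplets.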